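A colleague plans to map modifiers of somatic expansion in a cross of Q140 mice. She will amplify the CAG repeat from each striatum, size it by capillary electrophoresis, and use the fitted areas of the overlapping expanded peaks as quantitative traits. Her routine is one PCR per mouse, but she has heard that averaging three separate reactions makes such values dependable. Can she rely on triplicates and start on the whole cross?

Each trait in this plan is the area of one local peak in one animal, so the map depends on the fine structure of the trace. In R6/1 striatum, that structure changes somewhat between PCRs of the same DNA. Regular spacing persists, but peaks differ in height and position, even with about 10,000 genomes per tube. Should Q140 behave similarly, single reactions would mix this scatter into every phenotype and could obscure a real modifier.

Triplicates are a reasonable attempt at a cure, though she cannot assume that three will suffice, or that averaging will rescue peaks that are hard to match. I would ask for the following.

1. Before processing the cross, run six to eight independent PCRs from one expanded Q140 striatal extract at the planned input. Size and fit them identically.

2. Record which peaks recur, and calculate the standard deviations of their positions, heights and areas. Compare these with the differences she hopes to detect between genotypes. This comparison decides the design.

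3. If the peaks recur and the scatter is much smaller than those differences, keep one PCR per mouse, with occasional spot checks.

4. Otherwise, try at least three to five PCRs per mouse, each separately run and fitted. Use (s/d)² reactions if that is more, where s is the measured standard deviation and d is the required standard error. A standard error one third of the scatter calls for nine.

5. Match peaks across reactions. Report their mean positions, heights and areas, the standard deviations, and the number of reactions containing each. Flag those that come and go.

Simply increasing the DNA to 250 ng still gives periodic traces, but she should not count on tighter ones. Group means are a fallback, although they would not supply the individual traits she wants. My recommendation is to run the single-extract check now and set the budget for the cross from its result.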